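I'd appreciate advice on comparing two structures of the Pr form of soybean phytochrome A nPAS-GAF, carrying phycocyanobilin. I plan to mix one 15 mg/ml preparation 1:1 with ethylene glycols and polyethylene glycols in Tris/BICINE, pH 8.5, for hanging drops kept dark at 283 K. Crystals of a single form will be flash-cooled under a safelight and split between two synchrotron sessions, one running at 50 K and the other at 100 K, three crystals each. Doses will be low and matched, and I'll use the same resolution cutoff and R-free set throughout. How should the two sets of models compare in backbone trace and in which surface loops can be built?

The comparison depends on what can still move between 100 K and 50 K. The glycol-rich mother liquor should vitrify on flash-cooling, and large protein and solvent motions largely stop at roughly 180–200 K. Loop conformations are therefore trapped during the initial cooling, which is the same for both sets. A loop frozen in several conformations will remain disordered at 50 K, because further cooling reduces vibration without collecting those conformations into one.

Flash-cooling could itself shift contacts or favour loop conformations that are less common at room temperature. That matters when extrapolating to the protein in solution, but to affect this comparison it would have to act differently on the two sets. With one preparation, crystal form and cooling procedure, it should contribute only modest scatter between crystals.

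X-ray damage is another possibility, since the bilin and its thioether linkage are sensitive and damage may progress somewhat more slowly at 50 K. At low, matched doses, any difference should be confined to the chromophore and susceptible side chains. Erasing a loop would require far more extensive damage.

The two sets should therefore show essentially the same backbone trace and the same buildable loops, with the same segments missing. As a rough estimate, ordered Cα atoms should agree within 0.1–0.3 Å, comparable to the variation among crystals at either temperature. B factors may be slightly lower at 50 K, and a borderline residue or two may differ at a loop edge, but no systematic gain in ordered loops is expected.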